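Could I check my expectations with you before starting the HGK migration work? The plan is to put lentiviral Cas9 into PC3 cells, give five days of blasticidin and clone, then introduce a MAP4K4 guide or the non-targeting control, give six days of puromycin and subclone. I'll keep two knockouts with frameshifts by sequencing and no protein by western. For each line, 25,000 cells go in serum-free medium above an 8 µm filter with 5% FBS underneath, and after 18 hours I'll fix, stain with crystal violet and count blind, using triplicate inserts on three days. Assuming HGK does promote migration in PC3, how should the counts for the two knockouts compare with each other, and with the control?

Let's ask what separates these lines besides HGK. All have experienced Cas9, lentivirus, both selections and subcloning, so those effects should largely cancel. Founder differences would not cancel, and PC3 is heterogeneous, but we clone the Cas9 cells before adding guides. Provided all three lines come from that one clone, we are left with subclonal drift and different guide-vector insertion sites. These could shift the size of the effect, but are unlikely to reverse a substantial defect in both knockouts.

We might also worry that different growth rates would alter the counts. To produce a twofold difference alone, the control would need a whole extra doubling in 18 hours. PC3 cells take roughly a day or more to double even in full medium, so growth should contribute little here.

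We should therefore expect both knockouts to give clearly fewer cells on the underside of the filter than the non-targeting control, and broadly similar counts to each other, since both lack the protein. They need not match exactly, and migration should be reduced without being abolished. The size of the reduction has to come from the experiment.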